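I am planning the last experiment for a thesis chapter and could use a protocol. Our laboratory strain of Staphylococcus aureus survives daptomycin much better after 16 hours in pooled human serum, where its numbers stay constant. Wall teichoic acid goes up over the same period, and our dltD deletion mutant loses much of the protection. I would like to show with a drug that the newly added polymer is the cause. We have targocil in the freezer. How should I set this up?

Use two inhibitors of the first enzyme, TarO, and measure the polymer before interpreting survival. Targocil blocks export and works well in broth, but in serum it can leave D-alanylated teichoic acid above baseline even at 128 µg/ml. Unchanged survival with targocil would therefore tell you little.

1. Prepare separate serum cultures containing tarocin A1 at 64 µg/ml or tunicamycin at 128 µg/ml for all 16 hours. You need both because tunicamycin can also inhibit peptidoglycan synthesis. Add a targocil culture for comparison, expecting elevated polymer.

2. Include exponential broth cells and a serum-only control, and use one serum batch throughout the experiment.

3. Plate before and after incubation to confirm that the doses are sublethal. Lack of growth cannot demonstrate drug activity, since untreated cells don't multiply either.

4. Extract teichoic acid from equal cell numbers. Quantify it by native polyacrylamide electrophoresis with alcian blue, and assay D-alanine enzymatically in the same extracts. Expect serum alone to roughly double the polymer and triple its D-alanine.

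5. Calculate (inhibitor − broth)/(serum − broth) for each readout. This is the deciding check. If either value is well above zero, adjust the dose or change the inhibitor before continuing.

6. Challenge every group with daptomycin in serum, including the broth-grown cells, so that protein binding is matched.

7. Measure peptidoglycan by dry weight or fluorescent D-amino acid incorporation.

Tolerance may well survive a verified block. The drugs leave pre-existing polymer in place, whereas deleting dltD removes D-alanylation from the outset and can also reduce peptidoglycan accumulation. Peptidoglycan itself contributes strongly to protection, so your mutant does not settle the question.

The advantage of TarO inhibitors here is unexplained and rests on one strain background, one dose per drug and one incubation time. Treat these concentrations as starting points, and let steps 4 and 5 confirm them for your strain.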